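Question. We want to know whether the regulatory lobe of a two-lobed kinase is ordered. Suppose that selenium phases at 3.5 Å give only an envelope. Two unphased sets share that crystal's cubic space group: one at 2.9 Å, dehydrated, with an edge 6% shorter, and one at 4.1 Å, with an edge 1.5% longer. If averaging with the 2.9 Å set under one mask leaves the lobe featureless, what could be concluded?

Model answer. The plan merges two views as though they showed one shape, although one specimen has been substantially compressed. Whenever parts shift between views, no single superposition aligns them all, and well-defined features cancel.

Here the shorter edge means 17% less volume, which may have moved one lobe against the other. A blank lobe could therefore be a product of averaging, and calling it disordered might discard a perfectly ordered structure. Motion is a plausible explanation, though the cell alone cannot prove it. Nothing about disorder follows yet.

With such weak phases, the first partner should be the 4.1 Å crystal, because its cell is closer. Apply density modification, build a mask around tentative helices, and refine a near-identity operator, supplying only the partner's amplitudes and sigmas. Then cut out each lobe's improved density and search separately against the 2.9 Å data by molecular replacement. If phases from the combined solutions make both lobes interpretable, and Rfree supports the model, the regulatory lobe is ordered in that crystal.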